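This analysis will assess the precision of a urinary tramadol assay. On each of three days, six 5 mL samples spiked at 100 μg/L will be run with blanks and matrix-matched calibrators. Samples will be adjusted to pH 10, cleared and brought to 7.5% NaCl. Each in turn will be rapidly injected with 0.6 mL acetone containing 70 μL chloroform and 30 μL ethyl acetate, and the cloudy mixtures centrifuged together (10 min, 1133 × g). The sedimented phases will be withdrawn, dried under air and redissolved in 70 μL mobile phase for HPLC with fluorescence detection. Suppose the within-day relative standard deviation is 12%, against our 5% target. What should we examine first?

I'll follow a tramadol molecule through the tube. At pH 10 it is mostly uncharged, and the salt encourages it to leave the water. When the solvent goes in, it is suddenly within perhaps tens of micrometres of a chloroform droplet, a distance it diffuses in seconds. Then it waits, several minutes in the first tube and hardly at all in the last.

Could that unequal wait explain the scatter? Going from 5% to 12% requires an extra independent error of about 11%, so recovery would have to change by roughly 30% across the six tubes. But the molecule has essentially finished partitioning before even the last tube is spinning. It is stable over those minutes, and droplets merging does not change the equilibrium. With capped tubes, I doubt the delay matters.

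I also wonder about pH, since 10 is not far above its pKa of about 9.4. An error of 0.1 unit shifts the neutral fraction by roughly 5%, and recovery by less because chloroform takes up the base so well. Adjustment would have to be quite careless to dominate.

After the spin, the molecule sits in a drop of some tens of microlitres, possibly under a film of urinary debris. Whether it reaches the detector now depends on the pipetting. Leaving behind 5 to 10 μL loses roughly 10 to 20%, and no internal standard is described to correct for that or for uneven redissolution. That is the right size of error.

I would therefore examine the volume and withdrawal of the sedimented phase first. I'd record the volume recovered from each tube, and compare six separate extracts with six equal portions of pooled extract, dried and redissolved alike. Tight pooled results would point to phase formation or collection, while scattered ones would point to drying, redissolution or injection. Consistent collection and a similar amine added as an internal standard before extraction are the likeliest fix.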